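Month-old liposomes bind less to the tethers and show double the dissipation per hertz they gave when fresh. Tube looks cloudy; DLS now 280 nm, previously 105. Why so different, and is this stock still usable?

Your liposomes have almost certainly aggregated or fused, and I wouldn't use this stock for quantitative work. The cloudiness and the jump from 105 to 280 nm both point to the sample itself.

Larger particles and floppy clusters extend further into the liquid and move more on their tethers, giving more dissipation per hertz. They also diffuse more slowly and can bury their binding groups, so fewer attach. The lower coverage raises the ratio further, but only by roughly 10% for each halving, so it is unlikely to explain a doubling.

Common triggers are a nearly neutral lipid composition, divalent cations, accidental freezing and lipid hydrolysis or oxidation. Microbial growth also causes cloudiness, and a quick look by phase contrast will usually reveal it. If you want the cause, briefly bath-sonicate a diluted aliquot and repeat the DLS. An easy return towards 105 nm suggests loose aggregates. Re-extrusion may restore the size for a practice run, but it loses material and won't repair degraded lipid.

Make a fresh batch in sterile-filtered buffer, with about 21 passes through a 100 nm membrane above the lipid transition temperature. Keep it dark at 4 °C under argon and aim to use it within a week. If the experiment allows, 5 to 10 mol% charged lipid helps prevent clumping. Before each session, check that the diameter is within about 10% of its fresh value and the polydispersity index is below 0.2.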